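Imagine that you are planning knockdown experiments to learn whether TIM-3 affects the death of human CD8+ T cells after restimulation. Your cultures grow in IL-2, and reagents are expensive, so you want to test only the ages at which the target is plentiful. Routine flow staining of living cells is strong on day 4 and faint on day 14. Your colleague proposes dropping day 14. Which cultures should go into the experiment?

Measure total TIM-3 alongside the surface stain before you drop anything. Older effectors can keep so much of it inside that your faintest cells may be the richest in protein, and knockdown reaches that pool too.

So split each harvest. Stain one portion intact, and immunoblot a whole-cell lysate of the other. Correct the stain for background and the blot for loading, then work out late over early for each donor. This pattern has limited evidence behind it, which is why you check. If total protein holds up or rises, keep day 14.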